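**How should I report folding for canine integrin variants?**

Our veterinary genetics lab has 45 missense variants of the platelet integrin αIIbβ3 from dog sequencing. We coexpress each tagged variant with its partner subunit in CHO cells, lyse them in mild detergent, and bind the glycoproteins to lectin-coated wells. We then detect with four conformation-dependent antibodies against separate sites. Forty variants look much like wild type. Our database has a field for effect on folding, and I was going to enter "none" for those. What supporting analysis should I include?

Your integrin was taken out of its membrane and enriched on lectin before any antibody saw it. For now, the entry you can support is "retained antibody binding after solubilization and lectin capture." A variant can pass that test and still lose binding to the whole panel in cells. Extraction may alter epitope exposure, or capture may favor a subset of molecules, but the mechanism is unproven.

The essential addition is flow cytometry of fixed, permeabilized CHO cells, **including the forty variants that look normal**. Repeating just the other five could never show you what the plates missed. If resources force a subset, make sure it covers buried and conserved residues.

Start by titrating lysate and antibodies on wild type so that each assay responds linearly. On the cytometer, aim for a signal more than fivefold above background. Convert readings to percent binding with 100 × (variant − mock)/(wild type − mock). List variants with less than about 40% of the wild-type tag signal separately as poorly expressed. For the rest, flag possible global misfolding if all four antibodies fall below 50%, keeping the criterion identical across assays.

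Next, sort the variants into those retained in both formats, those impaired in both, and those that depend on format. Replicate borderline calls, and see whether the disagreements gather in one domain. Test those variants independently, for example for surface delivery. Poor fibrinogen binding would show a functional defect without proving a folding defect.

If an unflagged variant drops below 25% with one antibody while noncompeting antibodies stay above 75%, note it as a candidate epitope residue. Consult an integrin structure, because it could be supporting the epitope from underneath.

The evidence for this format effect comes from a narrow setting, and your integrin may show little of it. Running both assays is how you find out. Cell staining has blind spots too, so deposit both results.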